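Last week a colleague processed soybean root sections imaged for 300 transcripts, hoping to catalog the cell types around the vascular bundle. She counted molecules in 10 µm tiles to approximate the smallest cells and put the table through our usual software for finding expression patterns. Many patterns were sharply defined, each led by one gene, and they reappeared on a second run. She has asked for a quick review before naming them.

These patterns should not be named yet. A tile that small holds a sparse fragment of a cell, probably with too few molecules for its markers to rise and fall together. One abundant gene can then form its own component, and do so reproducibly, so the second run offers little reassurance.

She should retile at 10, 20, 30, 40, 60 and 90 µm and remove tiles with under five transcripts. After sctransform, she should run independent component analysis on all genes with about 100 components, orient each so its most extreme weight is positive, and retain those with kurtosis above 3.

The deciding step is to z-score the loadings within each component and tally genes with |z| ≥ 3. Graphing the proportions of components with one such gene, and with three or fewer, will show where signatures disintegrate. She should choose comfortably larger tiles that still distinguish the bundle. Mixing cells is acceptable, because the analysis separates overlapping sources. About 40 µm is a reasonable first guess, although it comes from animal tissue and her graph must confirm it.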